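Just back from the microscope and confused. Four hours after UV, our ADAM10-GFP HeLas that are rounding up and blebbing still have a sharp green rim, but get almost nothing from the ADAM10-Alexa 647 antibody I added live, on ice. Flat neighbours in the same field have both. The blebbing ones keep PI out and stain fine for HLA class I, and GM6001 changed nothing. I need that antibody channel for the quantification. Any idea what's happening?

I suspect the antibody's epitope is being masked in early apoptotic cells, which expose phosphatidylserine while still excluding PI. Check whether your clone is 11G2. It can almost stop staining apoptotic T cells, probably because that lipid draws its epitope on the disintegrin domain too close to the membrane. Whether HeLas or other clones behave the same way needs testing. The green rim suggests the protein is still there, HLA shows antibodies can reach the surface, and GM6001 argues against metalloprotease shedding. Less likely, the rim is ADAM10 in vesicles just under the membrane, or a GFP-bearing fragment.

Repeat the live stain for 30 minutes on ice, comparing your antibody with an ectodomain polyclonal, then add blue-channel annexin V in calcium-containing buffer. Wash gently, as these cells detach easily. If the polyclonal tracks rim GFP equally in flat and blebbing cells and leaves knockout cells blank, label it with Alexa 647 and you have your channel back.

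If both fail, try surface biotinylation and blot for GFP. Preserved mature fusion protein in the pulldown supports masking, loss from the pulldown alone suggests internalization, and a new small band in the lysate suggests cleavage. An extracellular HA tag is the imaging fallback.

With the current antibody, quantify only annexin-negative cells (flat ones in today's images) and report the excluded fraction, rather than scoring blebbing cells as ADAM10-low. If apoptosis isn't your subject, image earlier or add 20 µM Q-VD-OPh before UV.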